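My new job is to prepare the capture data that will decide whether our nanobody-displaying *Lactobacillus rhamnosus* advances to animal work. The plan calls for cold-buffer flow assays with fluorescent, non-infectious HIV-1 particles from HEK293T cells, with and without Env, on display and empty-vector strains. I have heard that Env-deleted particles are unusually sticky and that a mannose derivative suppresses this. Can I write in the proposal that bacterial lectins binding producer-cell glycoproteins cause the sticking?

No, that wording is too firm. I can say outright that Env-deleted particles label around three times as many empty-vector cells as Env-bearing ones, and that 50 mM methyl-α-D-mannopyranoside reduces their sticking four- to sixfold while sparing Env-bearing binding to display cells.

Mannose-binding lectins deserve to be called the probable cause. Producer-cell glycoproteins are only candidate ligands, as fluorescent aggregates or vesicles could supply the extra signal instead. I also can't explain why removing Env increases sticking.

The decision about animal work rests on my subtraction. Without sugar, an Env-deleted blank would cost us about half our capture. With sugar, it would flatter us, because that blank drops below the Env-bearing background, which stays where it was.

I'll match stocks by p24, put the sugar in all four strain and particle combinations during binding, and stain the display tag separately. The proposal will describe lectins as probably involved and report capture as display minus empty-vector signal, both measured with Env-bearing particles.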